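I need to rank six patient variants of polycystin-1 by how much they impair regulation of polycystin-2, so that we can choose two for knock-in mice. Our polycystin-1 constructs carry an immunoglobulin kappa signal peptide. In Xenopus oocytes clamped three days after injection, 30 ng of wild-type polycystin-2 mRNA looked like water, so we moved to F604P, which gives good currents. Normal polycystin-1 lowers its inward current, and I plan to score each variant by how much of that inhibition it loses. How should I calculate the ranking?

Rebuild the assay on wild-type polycystin-2 (PC2) before ranking anything. Your form of polycystin-1 lowers F604P inward current without changing its surface expression, but roughly doubles wild-type current and surface expression. You could end up choosing mice on an effect that runs backwards.

Wild type probably needed more mRNA and, above all, more time. Even 90 ng can look silent at days 3–5 and give measurable current at day 7.

1. Inject 90 ng of wild-type mRNA, as 50 nL at 1.8 µg/µL, with water controls and plenty of spare oocytes.
2. Culture for seven days. ND96 with antibiotic at 16–18 °C is a conventional starting point. The timing comes from one laboratory, which shook its oocytes continuously, so first try 30, 60, 90 and 120 ng at days 5 and 7. Keep a condition that leaves cells healthy and clearly exceeds same-age controls.
3. Record in buffered 100 mM NaCl without added calcium, which reduces the current. Hold at −50 mV, apply 400 ms steps from −100 to +100 mV in 20 mV increments, and measure at the end of each.
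4. Rule out leak in these older cells. The dominant-negative mutant D643K, co-injected 1:1, should suppress the current, and should leave background unchanged when expressed alone.
5. In every batch, record PC2 alone, with normal polycystin-1 and with each variant, keeping doses and age matched.
6. Once normal polycystin-1 gives a clear increase, calculate retained function at a fixed voltage as (I_variant − I_alone)/(I_normal − I_alone). One means normal enhancement, and zero means none.
7. Stain an extracellular PC2 tag in unpermeabilized oocytes to see whether low scores reflect less channel at the surface.

Favor variants that score low across batches, bearing in mind that heavy overexpression does not establish what happens in kidney cilia.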